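What does a successful check actually certify? In injured mouse hearts, a reporter identifies activated fibroblasts well at ten days. At four days it misses most, probably because it responds slowly, and these contaminate the supposedly inactive comparison group.

In cultures given several plasmids, one glowing marker confirms only that plasmid. Many marked cells don't express the full set, for unexplained reasons, which lowers the apparent output per cell. Each check gets stretched beyond what it measured.

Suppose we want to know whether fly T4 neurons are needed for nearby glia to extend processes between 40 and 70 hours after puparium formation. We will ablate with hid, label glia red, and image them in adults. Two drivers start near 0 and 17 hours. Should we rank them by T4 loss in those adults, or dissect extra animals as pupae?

Adult ranking borrows evidence from another stage, although any targets remaining earlier could still perform their role.

| Case | Reassurance | Overlooked cells |
|---|---|---|
| Heart | Late agreement | Activated but dark |
| Plasmids | One marker | Partly expressing |
| Fly | Adult loss | Still present in pupae |

If lingering T4 membrane supports the glia, we could wrongly declare the neurons dispensable.

Dissect the pupae. Hid-driven removal can take days, leaving about half the membrane signal over 50 hours after onset despite 95% adult loss, so drivers that tie in adults may differ greatly earlier. Coexpress membrane GFP, and measure it relative to a neuropil counterstain at 40, 55 and 70 hours, alongside same-stage controls. Prefer the driver leaving least then, provided that tissue layering survives.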